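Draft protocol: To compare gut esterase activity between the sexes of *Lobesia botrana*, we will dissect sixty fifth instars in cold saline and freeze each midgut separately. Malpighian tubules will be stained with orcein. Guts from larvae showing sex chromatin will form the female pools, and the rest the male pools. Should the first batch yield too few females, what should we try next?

Comments: One group is defined entirely by failure to see something. Such a group also collects every individual in which the marker is inconspicuous, and markers can fade as tissues develop.

Here that group is the male pools. Any unrecognised females will end up there, leaving you short of females and diluting a real difference in activity. A second batch would be open to the same error.

In this species, the female's W chromatin body is clear in third instars, tiny or absent in the highly polyploid nuclei of fifth instars, and fragmented in adults. Even perfect staining cannot make a late negative a proven male. Since you need fifth-instar guts, revise the sorting from the first batch onward:

1. Look for testes or ovaries during each dissection, and pool on that basis.
2. If you also stain tubules, inspect many nuclei and accept a consistent body as female, however small.
3. Label larvae with neither identifiable gonads nor a body as undetermined, and keep their guts out of both sets of pools.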